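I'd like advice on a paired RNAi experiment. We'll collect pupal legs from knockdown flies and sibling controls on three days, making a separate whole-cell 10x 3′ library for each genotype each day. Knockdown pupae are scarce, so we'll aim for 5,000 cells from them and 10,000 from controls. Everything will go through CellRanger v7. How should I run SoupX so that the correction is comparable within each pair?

Use the same decision procedure for all six libraries, and let the settings differ. Identical default runs do not guarantee comparable corrections. In pupal legs, v7 routinely calls more cells than expected, and the additional low-UMI barcodes raise SoupX's estimate in some libraries. If too much is subtracted from one member of a pair, the difference could look like an RNAi effect.

1. Run CellRanger with its defaults, keep the raw matrices, and draw a histogram of log UMIs per called barcode for each library.
2. Estimate contamination from the default calls. Repeat with the top 5,000, 6,000 and 7,000 barcodes for knockdowns, and the top 10,000, 12,000 and 14,000 for controls.
3. Read each series separately. A library that stays low needs no cap, with 0–10% being typical for whole cells. One that stays high needs a look at real contamination or the markers used for estimation. One that falls and flattens is a candidate for capping.
4. Inspect the low-peak barcodes in every library. If those a cap would drop express distinct markers, they may be real cells with little RNA. In that case, first try keeping them and applying a contamination fraction estimated from confident cells.
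5. For candidates without such markers, rerun `cellranger count` about 20% above target. That means `--force-cells=6000` for a knockdown and `--force-cells=12000` for a control. The margin is a practical starting point and has not been shown to be the best one.
6. Redraw the histogram, looking for a smaller but surviving low peak. If it is gone, move up to 7,000 or 14,000, respectively.
7. Correct the counts with SoupX, then remove the residual peak using the trough in that library's histogram.
8. Exclude cells with fewer than 450 genes or over 10% mitochondrial reads.

Record each library's cap and threshold, then compare genotypes with collection day as the pairing factor.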